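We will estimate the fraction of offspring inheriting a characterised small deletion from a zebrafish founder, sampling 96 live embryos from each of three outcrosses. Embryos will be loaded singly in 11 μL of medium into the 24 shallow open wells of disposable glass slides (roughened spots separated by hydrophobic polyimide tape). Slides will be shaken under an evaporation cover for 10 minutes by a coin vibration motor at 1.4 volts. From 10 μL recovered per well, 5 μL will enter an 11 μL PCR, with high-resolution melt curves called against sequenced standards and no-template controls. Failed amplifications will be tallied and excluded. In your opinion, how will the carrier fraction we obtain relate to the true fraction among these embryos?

Your melt curve responds to whatever amplifiable DNA reaches the PCR, which here should mostly come from cells rubbed off the embryo by the rough glass. The founder may be mosaic, but each offspring that inherits the deletion is heterozygous throughout, so surface cells represent it faithfully. Carriers supply both alleles equally and give a distinctive heteroduplex melt.

Could a non-carrier give that signal by picking up a neighbour's DNA? Your no-template controls wouldn't see this unless they had sat on the slide. However, 11 μL droplets are held firmly by surface tension inside hydrophobic borders, the vibration is mild, and merged droplets would be visible. With fresh tips, any transfer should be a trace competing against the resident embryo's DNA. Melt analysis generally needs the minor allele at roughly several percent to notice it, and far more to match a heterozygous standard. That would take something like a microlitre or more of a similarly concentrated neighbour. If the founder transmitted nothing, you would see wild-type curves and a few failures.

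A carrier could also be hidden if template were so scarce that only its wild-type allele amplified. This matters at a few genome copies, but with even ten amplifiable copies the chance of sampling no mutant allele is about one in a thousand. You are using half of the recovered fluid, and yields low enough to cause frequent dropout would also show up as many failed reactions. Those failures should depend on shedding and pipetting rather than on a small heterozygous deletion, so excluding them costs sample size without appreciably shifting the fraction.

I expect your carrier fraction to match the true fraction among these embryos closely, probably within a few percentage points. It may be well below 50%, which would reflect the founder's mosaic germline.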